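NMR relaxation dispersion is meant to reveal how much of a protein has a peptide bound, and how quickly it comes off. I read that the usual fit makes free and bound signals decay equally fast. When the bound signal really decays faster, the fit lowers the bound population instead, and binding looks too weak.

Pollutant uptake by plastics has a similar trap. There is often an initial burst, which a single exponential forced through zero can only accommodate by inflating its rate constant. That can even reverse the ranking of two materials.

Both fits look fine, because an adjustable number pays for one that was wrongly pinned. Now for my own job.

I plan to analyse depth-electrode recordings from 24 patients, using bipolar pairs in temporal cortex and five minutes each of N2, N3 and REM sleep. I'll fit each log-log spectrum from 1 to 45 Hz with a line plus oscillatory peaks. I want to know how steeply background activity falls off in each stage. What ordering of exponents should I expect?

My line pins something too: it allows no bend. Any real curvature must be paid for by whatever can still move. Intracranial spectra usually flatten below a knee frequency, so the knee is my neglected burst or unequal decay, and the slope is my distorted rate constant or population. A lower knee puts more of the range on the falling portion and steepens the line.

The analogy can't tell me which stage has the lowest knee. Empirically it is N3, so I expect slopes ordered N3 > N2 > REM in steepness. With the knee free, however, the exponent should be nearly equal in all three, though that evidence is exploratory. Nor should it follow 30–45 Hz slopes, often steepest in REM. I'll fit log10 P = b − log10(k + f^χ), compare it with the line by BIC within each stage, and make knee frequency, k^(1/χ), my primary outcome.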